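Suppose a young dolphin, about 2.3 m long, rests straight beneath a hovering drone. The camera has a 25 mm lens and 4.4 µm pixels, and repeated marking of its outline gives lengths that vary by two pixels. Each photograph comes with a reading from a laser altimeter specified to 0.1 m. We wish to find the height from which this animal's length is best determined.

An image spanning n pixels of pitch p, at height H and focal length f, gives L = npH/f. Height error s contributes relative error s/H, while marking error k contributes kpH/(fL). Independent variances add, and their sum is smallest at H = √(Lfs/(kp)).

Inserting the specification gives 26 m. However, tilt and faulty returns from water can make s about 0.35 m, giving 48 m. Fly near there, expecting a third to a half of the scatter at 16 m and similar bias. Because that s is inferred from sparse evidence, estimate yours from repeated hovers over a measured float.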